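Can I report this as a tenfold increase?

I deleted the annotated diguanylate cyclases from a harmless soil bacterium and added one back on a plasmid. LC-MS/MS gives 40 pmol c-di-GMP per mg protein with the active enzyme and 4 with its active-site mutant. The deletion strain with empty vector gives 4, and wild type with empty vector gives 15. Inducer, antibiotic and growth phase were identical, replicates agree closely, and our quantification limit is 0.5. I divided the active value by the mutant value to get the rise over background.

Best answer: Readings like these combine what the host makes with whatever the expressed protein adds or removes. A dead cyclase can remove a lot, sometimes taking a deletion strain from nearly wild-type c-di-GMP to below detection. Dividing by that reading would exaggerate the rise. Evidence for this suppression is limited and differs between labs, so each strain needs checking against an empty vector.

You already have that check. Empty vector and mutant both give 4, under matched conditions and well above your quantification limit. Your mutant has no apparent effect on the pool, and your calculation stands.

Report a tenfold increase, since 40/4 = 10, or a net gain of 36 pmol per mg, with uncertainty from your biological replicates. Show both controls in the figure. The mutant also supports the conclusion that the rise requires catalysis.

The remaining 4 pmol per mg is plausible, because deleting annotated cyclases can leave working sources, including pseudogenes with a catalytic domain beyond a premature stop. You can report your ratio without identifying that source.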